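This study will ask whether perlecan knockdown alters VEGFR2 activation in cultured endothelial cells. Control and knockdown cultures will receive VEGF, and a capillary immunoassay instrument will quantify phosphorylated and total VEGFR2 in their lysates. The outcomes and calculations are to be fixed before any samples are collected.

**Rationale.** Lysate ratios count receptor that ligand cannot reach. In ColQ-deficient myotube cultures, reduced surface MuSK leaves phospho/total looking normal despite higher phosphorylation per surface receptor. Similar masking is not established for VEGFR2, so surface levels will be checked.

**Measurements.** Matched unstimulated cultures will undergo membrane-impermeable biotinylation, lysis and streptavidin capture. Captured VEGFR2 will be normalized to transferrin receptor, with total VEGFR2 measured in inputs.

**Analysis.** Values will be scaled to control. If totals agree, phospho/total will be divided by surface VEGFR2. Conclusions will draw on the ratio, surface level and quotient jointly.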